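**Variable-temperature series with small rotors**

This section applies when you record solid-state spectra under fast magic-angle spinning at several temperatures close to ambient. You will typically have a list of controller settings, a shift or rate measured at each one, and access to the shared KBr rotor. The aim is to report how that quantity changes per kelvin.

Such series come from friction-heated rotors, so temperatures must be inferred from standards.

1. Measure KBr's T1 and drift-corrected shift (−0.025 ppm/K from a known slow-spinning temperature) at three or more working settings, because their readings can differ by about 10 K.
2. Repeat with sealed neat methanol, because T1 can overstate spans by half despite matching set points. The peak separation Δ (ppm) gives T(K) = 409.0 − 36.54Δ − 21.85Δ².
3. Use methanol's scale if another span agrees within 1–2 K, since one thermometer cannot validate itself.
4. Check each probe, because results vary among laboratories.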